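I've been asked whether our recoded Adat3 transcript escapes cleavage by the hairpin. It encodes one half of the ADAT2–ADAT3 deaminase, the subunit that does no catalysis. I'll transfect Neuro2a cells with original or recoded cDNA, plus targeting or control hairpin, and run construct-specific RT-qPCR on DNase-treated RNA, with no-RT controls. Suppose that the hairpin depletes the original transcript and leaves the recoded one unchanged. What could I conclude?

Plasmid carry-over could mimic resistance, but the DNase step and no-RT controls cover that. I also notice that I'm expressing one subunit without its mate, which can leave a protein insoluble and useless. In cortical rescue experiments ADAT3 alone fails, probably for want of ADAT2, and a specific hairpin can wrongly appear off-target.

That problem only misleads when the readout depends on working protein. Mine is the amount of RNA. ADAT3 may well aggregate in these cells, but that happens after translation and has no bearing on whether the hairpin recognizes its message.

I could conclude that the recoded transcript resists cleavage, with loss of the original showing that the hairpin was active. I'll run the four transfections as planned, without ADAT2.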